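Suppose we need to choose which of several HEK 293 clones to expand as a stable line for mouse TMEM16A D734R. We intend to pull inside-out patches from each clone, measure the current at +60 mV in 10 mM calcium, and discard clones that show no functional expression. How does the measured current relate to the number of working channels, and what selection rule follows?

After background subtraction, the current is I = N × i × P, where N counts working channels, i is the current through one, and P is their open probability. A zero reading therefore says something about N only if the activator raises P appreciably.

Describe activation at concentration c by P = Pmax / [1 + (EC50/c)ʰ], where h is the Hill coefficient. A mutation can drive P toward zero by raising the EC50 or lowering Pmax, with N unchanged. Both quantities depend on the ion as well as the mutant, so the best activator of wildtype need not be the best here.

For D734R, P is effectively zero in 10 mM calcium, and the proposed rule would discard every clone. Millimolar cadmium opens this mutant robustly, despite being some thousandfold weaker than calcium on wildtype. It thus makes I informative about N again, although P need not be maximal.

Accordingly, expose the cytoplasmic face at +60 mV to chelator-free 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES, pH 7.2. Expand clones that give a clear, reversible current absent from parental cells.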